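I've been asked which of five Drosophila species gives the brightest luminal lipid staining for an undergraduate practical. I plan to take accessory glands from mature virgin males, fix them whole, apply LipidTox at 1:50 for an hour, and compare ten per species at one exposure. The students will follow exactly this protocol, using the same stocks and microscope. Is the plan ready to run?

The obvious worry is that mating drains the glands, but these males are virgins.

More interesting is that I'm comparing specimens through coverings that may differ. Whatever a reagent enters poorly tends to read low, as when coarse cellulose yields too little glucose, probably because acid soaks in slowly. One of my species could be full of lipid and still look dark because its gland wall excludes dye. To claim absence, I would need punctured glands, a second dye and label-free imaging.

But that error requires me to read brightness as lipid content. My question is what students will see with this very protocol. A gland that shuts dye out will disappoint them just as much as an empty one, and belongs equally low on my list.

I'll run the whole mounts as planned and choose the species that is consistently brightest. The dark ones go down as unsuitable for the class, with their luminal lipid unknown.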